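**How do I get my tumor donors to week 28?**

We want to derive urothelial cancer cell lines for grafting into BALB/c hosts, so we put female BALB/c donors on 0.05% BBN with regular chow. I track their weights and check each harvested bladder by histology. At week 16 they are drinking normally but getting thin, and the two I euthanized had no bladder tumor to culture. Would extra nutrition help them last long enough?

**Best answer:** Most people would add supplements and wait for bladder masses. However, your donors probably already have invasive carcinoma in a renal pelvis or ureter. Most BALB/c females on this regimen develop it, few get bladder cancer, and deaths before week 20 are common. Changing feed can also change where tumors arise.

Harvest around week 17, or sooner at humane endpoints. Take both kidneys, both full-length ureters and the bladder, dividing tumors between culture and histology. Section normal-looking pelves and ureters too. The evidence is limited, so verify each line's site of origin before labeling it.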